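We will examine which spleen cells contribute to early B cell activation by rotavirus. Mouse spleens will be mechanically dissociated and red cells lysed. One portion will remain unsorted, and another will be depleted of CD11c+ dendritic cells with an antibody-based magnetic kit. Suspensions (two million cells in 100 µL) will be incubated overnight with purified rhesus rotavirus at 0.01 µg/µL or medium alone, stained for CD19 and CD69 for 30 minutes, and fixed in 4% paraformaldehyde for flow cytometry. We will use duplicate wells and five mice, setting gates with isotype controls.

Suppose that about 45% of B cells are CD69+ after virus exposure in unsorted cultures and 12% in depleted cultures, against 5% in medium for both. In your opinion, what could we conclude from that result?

I picture a B cell in the depleted portion spending perhaps an extra hour in cold buffer, with beads, a magnet and washes. Could that alone blunt its response? Handling would have to remove about four fifths of its responsiveness, despite a whole night to recover. That seems unlikely for routine magnetic separation, and the unchanged 5% baseline argues against nonspecific activation, although it does not prove competence.

Overnight, the cell is crowded at twenty million per mL, so its medium may acidify and secreted cytokines will accumulate. But both cultures are equally crowded, and the 45% response shows that activation is possible. CD69 rises within hours and should still be present at staining.

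I then ask which neighbours it has lost. CD11c also occurs on some macrophages, NK cells and a few B cells, while plasmacytoid dendritic cells express less and may be only partly removed. CD11c+ B cells are only a few percent of B cells, far too few for their removal to explain a 33-point drop directly. The identity of the missing helper is less certain.

I would conclude that most early B cell activation by rotavirus in these cultures depends on CD11c+ cells, most probably dendritic cells. The virus-induced increase falls from 40 points to 7, a reduction of about 80%. Type I interferon is a plausible link, but this result does not identify the signal or subset, and the residual response could reflect incomplete depletion or another route. A mock-depleted sample and add-back of purified dendritic cells would firm up the attribution.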